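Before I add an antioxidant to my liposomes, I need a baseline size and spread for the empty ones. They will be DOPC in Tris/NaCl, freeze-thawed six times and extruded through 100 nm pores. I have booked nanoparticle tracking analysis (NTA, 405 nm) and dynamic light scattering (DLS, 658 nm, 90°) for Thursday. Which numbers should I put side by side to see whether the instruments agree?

Keep the NTA distribution number-weighted. For these vesicles, thin-shell conversion to intensity weighting barely reconciles the means and makes samples look too uniform relative to DLS: relative variance (variance/mean²) typically falls about 40% below the polydispersity index (PDI).

Exclude short tracks and estimate the distribution by iterative maximum likelihood. Start uniform, and stop when chi-squared between observed and predicted mean squared displacement histograms changes by under 1%. Fit DLS by cumulants. On Thursday, put the unconverted mean beside the DLS diameter and the unconverted relative variance beside PDI.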